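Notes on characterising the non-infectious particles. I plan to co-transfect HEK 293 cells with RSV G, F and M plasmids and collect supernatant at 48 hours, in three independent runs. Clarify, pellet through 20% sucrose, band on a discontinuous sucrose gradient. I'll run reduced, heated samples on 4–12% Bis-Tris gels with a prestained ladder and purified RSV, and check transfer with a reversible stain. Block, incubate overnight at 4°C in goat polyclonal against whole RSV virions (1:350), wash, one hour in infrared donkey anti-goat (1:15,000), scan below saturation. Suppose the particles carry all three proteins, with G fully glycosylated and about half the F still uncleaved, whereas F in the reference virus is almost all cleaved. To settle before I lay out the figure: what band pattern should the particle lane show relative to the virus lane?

A blot probed with anti-virion serum relies on the particles sharing the virus's proteins, and on some epitopes surviving denaturation. Human cells should process these proteins suitably, and a polyclonal generally recognises linear epitopes. Reduced F may stain weakly, but the virus lane reveals that, and uncleaved F0 contains the whole F1 sequence. Reduction separates disulfide-linked F1 and F2 while leaving F0 intact.

Co-purifying host or medium proteins could also react, particularly albumin near F0. However, this requires both substantial carryover through two sucrose steps and antibodies against the contaminant, so it is unlikely to dominate. A mock-transfected preparation would check that assignment.

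Both lanes should therefore show broad G at roughly 80–100 kDa, F1 near 50 kDa and M near 28 kDa. The particle lane should additionally show F0 near 70 kDa, faint or absent in the virus, with its F signal divided roughly between F0 and F1. F2, around 15–20 kDa, may be undetectable. Only the virus should show N near 43 kDa, P near 33 kDa and possibly M2-1 near 22 kDa. Place the lanes side by side, uncropped, and label F0 and F1 separately.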